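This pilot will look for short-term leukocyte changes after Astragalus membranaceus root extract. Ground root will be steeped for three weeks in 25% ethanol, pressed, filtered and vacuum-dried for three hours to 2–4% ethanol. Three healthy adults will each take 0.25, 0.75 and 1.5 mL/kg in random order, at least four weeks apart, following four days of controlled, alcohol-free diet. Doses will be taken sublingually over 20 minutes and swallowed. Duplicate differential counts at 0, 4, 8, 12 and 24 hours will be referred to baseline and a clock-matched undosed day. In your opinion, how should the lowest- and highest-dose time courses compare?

A differential count measures the cells circulating at the moment of the draw. Over a few hours, it mainly reflects movement between blood, vessel walls, marrow and tissues, so it is worth asking what else in the dosing could move them.

Residual ethanol is one candidate, since it rises in step with the herb. For a 70 kg adult, your doses are about 18, 53 and 105 mL. At 2–4% by volume, the largest contains roughly 2–3 g of ethanol, a quarter of a drink or less. Even with instant absorption, blood alcohol would peak below about 0.01%, and it would be gone well before your four-hour sample. Appreciable leukocyte shifts generally take intoxicating amounts, around ten times more or beyond, so I wouldn't expect it to matter.

Daily rhythm is large enough to imitate a response, but your clock-matched undosed day covers that. The effort of holding an unpleasant liquid in the mouth could cause some adrenergic demargination, but that should fade within an hour or so. If the extract did nothing, both corrected curves should therefore wander around zero with no consistent ordering by dose. Four weeks between doses is ample for an acute effect to clear.

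Given that the root extract contains polysaccharides and other material capable of stimulating innate immune cells, I'd expect the highest dose to give the larger transient departure from the undosed day. My best guess is a modest rise in neutrophils and monocytes, greatest at roughly 8–12 hours and largely gone by 24, with the lymphocyte response less predictable. The lowest dose should follow a similar but much shallower course, possibly indistinguishable from no dose. The size is for the pilot to establish, since absorption of these constituents is limited, but a dose-ordered difference could reasonably be attributed to the extract rather than its residual ethanol.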